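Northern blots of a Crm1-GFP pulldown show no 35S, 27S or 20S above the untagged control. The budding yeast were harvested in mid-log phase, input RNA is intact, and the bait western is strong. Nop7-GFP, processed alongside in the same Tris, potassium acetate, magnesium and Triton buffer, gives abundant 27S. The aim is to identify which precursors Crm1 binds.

Replace the entire binding and wash buffer, because it can lose all Crm1–pre-ribosome associations while working for assembly factors such as Nop7. Use 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium vanadate and 0.2% final NP-40, plus protease and RNase inhibitors. Changing detergent alone may not suffice. Expect 35S, 27S and 20S to appear without added Ran. Support for this fix is limited, so test both formulations on one divided extract, and trust no absence until the known cargoes return.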